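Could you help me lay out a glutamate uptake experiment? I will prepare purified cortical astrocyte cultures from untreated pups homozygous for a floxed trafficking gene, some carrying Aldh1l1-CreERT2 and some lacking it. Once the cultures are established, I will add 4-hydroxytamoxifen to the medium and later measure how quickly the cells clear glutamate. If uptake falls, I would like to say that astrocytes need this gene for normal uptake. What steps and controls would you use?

Your design can support that conclusion. Attribution becomes a problem with this driver when a whole mouse receives tamoxifen, because the targeted protein can also fall in tongue nerves and several Aldh1l1-expressing populations could produce a phenotype. You will induce deletion in purified astrocytes from untreated animals, so there are no peripheral nerves in the dish to contribute. A standard culture design will do.

1. Genotype the pups and culture each separately, using Cre-positive and Cre-negative littermates from several litters. Separate preparations provide your biological replicates.

2. Confirm purity as you normally would, with an astrocyte marker and markers for microglia and oligodendrocyte lineage cells.

3. Split each preparation into 4-hydroxytamoxifen and vehicle wells at equal density, keeping the solvent concentration the same. The treated Cre-negative wells will show what the drug does without deletion.

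4. Give all wells the same exposure and medium changes, then allow time for the existing protein to turn over. After deletion, a cell retains roughly 2^(−t/h) of its protein, where t is elapsed time and h is the half-life, so three half-lives leave about an eighth.

5. Confirm recombination by deleted-allele PCR and protein loss by western blot in sister wells. Include the vehicle-treated Cre-positive cells to reveal any deletion without induction.

6. Check viability and cell density, since fewer living cells would also clear less glutamate.

7. Measure uptake over an interval in which it is linear with time, and normalize to cell number or total protein. Run all four conditions together.

8. Average replicate wells within each preparation, calculate the change from vehicle to drug, and compare that change between genotypes.

If uptake falls specifically in induced Cre-positive cultures that remain healthy, conclude that cultured cortical astrocytes need the gene for normal uptake. Go ahead without nerve staining or a second driver.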